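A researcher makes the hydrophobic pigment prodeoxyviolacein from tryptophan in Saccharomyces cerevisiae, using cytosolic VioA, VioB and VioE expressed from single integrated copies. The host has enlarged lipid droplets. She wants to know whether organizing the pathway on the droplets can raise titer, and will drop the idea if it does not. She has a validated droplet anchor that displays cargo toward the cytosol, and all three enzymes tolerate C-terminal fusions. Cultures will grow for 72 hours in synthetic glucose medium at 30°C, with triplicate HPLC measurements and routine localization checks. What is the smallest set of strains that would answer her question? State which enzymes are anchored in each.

The set must be small, yet broad enough that a negative result justifies abandoning the idea. The natural starting point is two strains, one with every enzyme free and one with every enzyme anchored. Whether that suffices depends on how droplets could help and how they could hurt.

Substrate access needs no extra strain, because the anchor faces the cytosol, where tryptophan is available. Damage from the tag needs none either, since all three enzymes tolerate C-terminal fusions. Enlarged droplets might raise titer simply by storing pigment, but using the same host throughout holds that effect constant.

The remaining issue is that anchoring everything treats the droplet as an ordinary scaffold, useful only for bringing enzymes together. That benefit is plausible, because VioA and VioB both make unstable intermediates. However, a droplet is also a sink for hydrophobic material. Placing VioE there could form the pigment's immediate precursor beside that sink, a benefit that requires neither upstream enzyme to move. Meanwhile, confining VioA and the large VioB to a crowded surface could impair assembly or turnover, even though the fusions themselves are tolerated, although labs' results differ on whether co-anchoring costs yield. A fully anchored strain could thus combine a gain at the last step with a loss upstream, show perfect localization, and produce no more pigment. She would then discard a workable idea.

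Anchoring VioE alone tests the benefit of location while leaving upstream supply undisturbed. Anchoring all three tests proximity across both handoffs. The other five anchored combinations mostly subdivide these effects and are better left for optimization.

The answer is three strains in the same host, with matched promoters and integration sites: the existing strain with no enzymes anchored, one with only VioE anchored, and one with VioA, VioB and VioE all anchored. If either new strain reproducibly exceeds the parent by HPLC, she should continue. If neither does, she can drop the idea with reasonable confidence, accepting a modest risk that an untested arrangement would have done better.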